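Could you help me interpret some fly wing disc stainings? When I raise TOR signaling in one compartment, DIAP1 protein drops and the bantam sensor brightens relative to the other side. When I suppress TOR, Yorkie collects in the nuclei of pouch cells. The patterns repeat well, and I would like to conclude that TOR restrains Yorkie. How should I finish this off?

You changed TOR, and none of your readouts measures transcription. High TOR can lower both DIAP1 and bantam without detectably inhibiting Yorkie. Low TOR can make Yorkie nuclear while its target binding and output fall.

Repeat both manipulations with fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter, including Yorkie knockdown to show that each can decrease. Resolve conflicts by measuring enhancer occupancy with chromatin immunoprecipitation. Claim inhibition only where reporters fall. If they hold steady under high TOR, favor a Yorkie-independent explanation, though the evidence for that route remains limited.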